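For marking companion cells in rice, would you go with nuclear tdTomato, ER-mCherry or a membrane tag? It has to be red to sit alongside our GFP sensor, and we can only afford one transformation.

I'd go with nuclear tdTomato. Companion cells are narrow and buried in the vascular bundle, so concentrating a very bright protein in the nucleus gives you the best chance of seeing them. Mature sieve elements have no nucleus, which also helps you distinguish the two. Use a histone H2B fusion, since it stays on chromatin, whereas a simple nuclear localisation signal leaves some protein in the cytoplasm.

ER-mCherry is an option if you need the cell's extent to draw measurement regions around a cytosolic sensor, though it is dimmer. It can also yield some free mCherry, which moves through plasmodesmata and faintly labels neighbouring cells. This may not happen in rice, but count only cells with an ER network and a ring around a dark nucleus, since free protein fills the nucleus. I'd use a membrane tag only if the outline itself matters, because signal from adjoining membranes is hard to assign to one cell. If your sensor is nuclear and faint, consider H2B-mCherry, since tdTomato is more readily excited at 488 nm and has a little green emission.

The promoter is the bigger risk with one transformation. Choose the exact fragment that has published companion cell expression in rice sections, in your organ and at your stage. The rice thioredoxin h promoter is a candidate to look up. Don't assume that Arabidopsis SUC2 will keep its specificity. Sequence the whole plasmid, as tdTomato's tandem repeat can recombine, and test the fusion in rice protoplasts under a constitutive promoter. Keep 35S enhancers away from your promoter, including any on the selection cassette, because they can broaden its pattern.

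Transform the sensor line directly if you can, using a different selectable marker. Aim for 15 to 20 independent events and keep two or three low-copy lines with the right pattern in fresh sections.

Image sequentially, with GFP at 488 nm and collection at 500 to 530 nm, and tdTomato at 561 nm with collection at 570 to 620 nm to avoid most chlorophyll emission. Include a sensor-only plant, because rice vascular walls autofluoresce.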